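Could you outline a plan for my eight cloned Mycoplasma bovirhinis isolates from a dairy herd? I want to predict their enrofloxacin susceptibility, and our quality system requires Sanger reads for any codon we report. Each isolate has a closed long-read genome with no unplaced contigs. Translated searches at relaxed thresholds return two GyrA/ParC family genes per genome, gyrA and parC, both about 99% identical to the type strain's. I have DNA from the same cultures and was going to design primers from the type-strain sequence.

Your plan with two primer pairs is suitable. Type-strain primers mislead when an isolate carries the divergent homolog parC′, which can hold a Ser80 substitution while ordinary parC reads as wild type. A relaxed translated search of a closed genome would reveal that gene. Yours found only gyrA and ordinary parC, so you can proceed in the standard way.

1. Design one pair for each gene, aiming for products of 450–550 bp. Cover GyrA codons 70–90 and ParC codons 67–87, in E. coli numbering, and check the binding sites against your assemblies.

2. Amplify both targets from the DNA you already have. Include type-strain DNA and a water blank, and look for single bands of the expected size. Repeat any failed reaction, since you know that both genes are present.

3. Purify the products and sequence both strands. Translate them with genetic code 4, align them to the reference proteins, and confirm that the codons agree with each isolate's assembly.

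4. Predict low susceptibility where GyrA Ser83 and ParC Ser80 are both substituted. Predict higher susceptibility where ParC is wild type, even if GyrA has changed, because a GyrA substitution alone discriminates poorly. Measure the MIC for any other combination.

5. Check a few isolates by agar dilution, including each predicted group that you find. Expect enrofloxacin MICs of roughly 2 µg/mL and above with both substitutions, and roughly 4 µg/mL and below otherwise. The groups overlap slightly, and the rule rests on limited data, so your own measurements are a useful check.

6. Report the codons and the predicted MIC group for each isolate. Clinical breakpoints are not established, so avoid wording that promises cure or treatment failure.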